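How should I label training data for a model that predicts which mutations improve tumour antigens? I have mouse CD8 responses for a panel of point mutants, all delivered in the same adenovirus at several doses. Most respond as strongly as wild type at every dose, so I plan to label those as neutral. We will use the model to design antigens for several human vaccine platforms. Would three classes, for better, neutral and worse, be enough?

Your measurements come from transduced cells that may each make surplus antigen, however few remain after dilution. That mechanism is unconfirmed, but adenoviral ties can hide improvements, which your model would learn as neutral. Label them unresolved for now. Retest them against wild type using mRNA in lipid nanoparticles, starting at 1.5 µg for prime and boost and aiming for measurable responses well below adenoviral levels. Add donor-paired human dendritic cells for mutations targeting antigen-presenting cells. Record ratios by platform, and assign neutral only when the sensitive comparisons' confidence intervals exclude a worthwhile difference.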